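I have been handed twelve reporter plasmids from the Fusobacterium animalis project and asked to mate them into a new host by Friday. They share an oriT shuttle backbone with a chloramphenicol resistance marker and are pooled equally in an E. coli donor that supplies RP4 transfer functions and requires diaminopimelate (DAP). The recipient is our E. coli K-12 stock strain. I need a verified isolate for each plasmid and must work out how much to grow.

The project name makes me think about yield. When F. animalis receives these plasmids, untreated efficiency is only 10^-8 to 10^-7 per recipient. For that job I would grow billions of cells and try 12% ethanol for 15 minutes on the recipient, washing it before mixing. But my recipient is E. coli K-12, which accepts RP4-mobilized plasmids readily. The difficulty belongs to the receiving organism, so an ordinary small mating without pretreatment is right.

For a 95% chance of seeing all twelve plasmids, I need about 12 × ln(240), or 66, independent transconjugants. Even at a cautious one transfer per thousand recipients, 10^8 cells would supply far more than that.

1. I will grow the donor pool in LB with chloramphenicol and 300 µM DAP, and the recipient in plain LB, both to mid-log phase at 37°C.
2. I will pellet 1 mL of each and wash twice in antibiotic-free LB, so that no chloramphenicol reaches the sensitive recipient.
3. I will combine them about equally, pellet them, resuspend in 50 µL and spot onto LB agar with DAP.
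4. I will mate them at 37°C for one to two hours. Keeping this short limits sibling colonies.
5. I will resuspend the spot, wash away the DAP, and spread tenfold dilutions on DAP-free LB with chloramphenicol. Each parent will also go on that medium alone, where neither should grow.
6. After overnight incubation, I will pick 96 colonies, allowing some margin for uneven pooling, and identify their inserts by PCR and sequencing.
7. I will restreak one isolate per plasmid, confirm it and freeze it in glycerol.

If a plasmid is missing, I will pick more colonies and check that it is present in the donor pool. One tube of each culture should be plenty.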